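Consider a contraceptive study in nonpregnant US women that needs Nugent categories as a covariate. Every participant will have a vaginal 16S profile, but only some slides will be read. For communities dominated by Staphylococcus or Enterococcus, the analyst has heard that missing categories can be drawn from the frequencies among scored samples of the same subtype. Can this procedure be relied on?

Assigning points from the profile makes these communities intermediate, whereas their smears often score 0–3. Local frequencies allow for this and are a sensible starting point, though they may predict new samples poorly. Keep the two subtypes apart, take one blindly scored slide per woman, and calculate the fraction of each subtype scoring 0–3, 4–6 and 7–10. Do not relabel the low scorers as Lactobacillus-dominated. In this study, adopt the fractions only if they hold up on further blind readings, and read the outstanding slides for any subtype with few pairs.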